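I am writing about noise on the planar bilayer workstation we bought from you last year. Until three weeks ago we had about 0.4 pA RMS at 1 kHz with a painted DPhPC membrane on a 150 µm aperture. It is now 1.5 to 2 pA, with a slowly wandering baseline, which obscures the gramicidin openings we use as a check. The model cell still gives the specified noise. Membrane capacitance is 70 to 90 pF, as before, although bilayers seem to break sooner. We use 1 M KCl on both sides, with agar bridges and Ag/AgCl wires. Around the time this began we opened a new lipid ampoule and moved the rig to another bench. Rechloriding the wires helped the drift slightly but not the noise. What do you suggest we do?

My best bet is the new lipid, with vibration at the new bench a close second. Your model cell result largely clears the amplifier, and early breakage points to the membrane. However, the model cell is insensitive to vibration and bypasses the electrodes and bridges.

The quickest test is to assemble the chamber with an intact partition or a sealed aperture and record the noise, then compare a bilayer without gramicidin at 0 and ±100 mV. A good membrane should exceed about 100 GΩ. Leak and erratic noise that grow with voltage suggest lipid or contamination. Distinct spectral peaks that respond to tapping the bench suggest vibration, while peaks at 50 or 60 Hz and their harmonics indicate mains pickup.

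For a leaky membrane, clean the chamber thoroughly and prepare DPhPC from another lot at 10 to 20 mg/mL in fresh decane, removing all chloroform under vacuum first. DPhPC resists oxidation, so contamination or residual solvent is likelier than ageing. Use only glass and PTFE with the solvents, and let the aperture pretreatment dry before filling.

For vibration, use an air table or a heavy slab on soft isolators, move fans and pumps off the bench, and leave cables slack. For pickup, close the cage and ground it at a single point.

Since rechloriding helped the drift, I would also recast the bridges with 2 to 3% agar in 1 M KCl and clean away any salt creep. Cracked or bubbly bridges can cause both drift and noise.

If the noise persists, try the old bench for an afternoon, then send us the traces and spectra from both locations.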